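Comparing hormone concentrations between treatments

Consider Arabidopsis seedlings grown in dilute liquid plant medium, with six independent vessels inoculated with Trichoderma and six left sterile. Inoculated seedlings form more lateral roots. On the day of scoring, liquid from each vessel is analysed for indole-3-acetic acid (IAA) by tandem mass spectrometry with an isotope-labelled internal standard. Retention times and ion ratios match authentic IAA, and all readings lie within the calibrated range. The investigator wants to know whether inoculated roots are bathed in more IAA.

Compare the measured concentrations directly, treating each vessel as one replicate. Plot all twelve values. If the spread grows with the mean, take natural logarithms, calculate the difference between group means with a Welch 95% confidence interval, and exponentiate the estimate and its limits. This gives the ratio of geometric mean concentrations, inoculated over sterile. An interval wholly above one supports higher IAA in inoculated vessels.

More work is needed when the evidence for IAA comes from a separate culture in rich broth. A recognised producer may release no detectable IAA in dilute plant medium, even with tryptophan, so the two media must then be tested together. Here the samples came from the liquid surrounding the scored roots, and the analysis established the compound's identity. Nothing is being inferred from one medium to another, and extra broth cultures would not help answer the question.

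Report the ratio and its interval beside the root counts. The result describes exposure at harvest. Which partner made the IAA, and whether it caused the branching, are separate questions.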